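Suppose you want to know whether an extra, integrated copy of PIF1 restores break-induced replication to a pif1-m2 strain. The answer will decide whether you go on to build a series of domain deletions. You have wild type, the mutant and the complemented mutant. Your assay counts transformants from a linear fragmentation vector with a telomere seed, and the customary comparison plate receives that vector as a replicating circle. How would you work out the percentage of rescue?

Start with that comparison plate. The circle needs no repair, yet with its seed it may produce no pif1-m2 colonies, so your mutant baseline becomes undefined or inflated. We know this from just one vector, so check yours beside a seed-free circle.

Measure competence in all three strains with a same-marker CEN/ARS plasmid lacking telomeric sequence. That includes wild type, because switching plasmids moves the scale. Efficiency is linear-vector colonies over seed-free colonies, each corrected for the fraction plated. Percentage rescue is then 100 × (complemented − mutant) / (wild type − mutant).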